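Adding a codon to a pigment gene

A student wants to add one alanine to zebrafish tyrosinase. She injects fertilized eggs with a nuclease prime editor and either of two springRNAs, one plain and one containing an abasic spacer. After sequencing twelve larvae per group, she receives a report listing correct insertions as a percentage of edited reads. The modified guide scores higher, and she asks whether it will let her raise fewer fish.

That percentage cannot justify raising fewer fish. She should recalculate it as yield, dividing exact reads by all reads, including unedited ones. The spacer curbs scaffold copying, so the edited total shrinks and the correct share grows. In embryos, unlike cultured human cells, exact insertions show no clear increase, although the limited evidence allows a small one. For a severalfold gain, she should switch to a pegRNA with a homology arm of about 13 nt, which probably aligns the second junction, and confirm its yield in about ten embryos.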